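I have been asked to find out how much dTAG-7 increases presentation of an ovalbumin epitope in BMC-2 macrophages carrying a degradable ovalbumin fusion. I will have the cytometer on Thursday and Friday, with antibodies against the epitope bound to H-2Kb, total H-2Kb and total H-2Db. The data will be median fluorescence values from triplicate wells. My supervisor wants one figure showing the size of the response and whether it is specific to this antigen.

My first thought is to express the epitope per unit of H-2Kb, but that would cancel part of the response. In these cells, degrading the antigen raises total H-2Kb while H-2Db stays flat, probably because peptide supply limits surface class I. If the epitope rose fourfold and the total by half, the ratio would show less than threefold. Nor can H-2Kb be my negative control, since a specific response would then look like general upregulation. So this is what I need to do.

1. I will plate the fusion line, antigen-free parental cells and cells expressing the antigen without its degradation tag.

2. Each line will get 1 µM dTAG-7 or 0.1% DMSO for 30 minutes and for 2, 6, 12 and 30 hours. The two-hour wells matter most, because the complex peaks about then and slowly returns to baseline. An overnight treatment alone would underestimate it.

3. I will stain separately for the complex, total H-2Kb and total H-2Db, and check antigen abundance as well.

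4. I will subtract the fluorescence of stained parental cells from each epitope reading. From the corrected values, the degrader-dependent percentage is 100 × (1 − untreated/treated), with the matching DMSO wells as untreated.

5. I will read specificity from the controls. Both totals should stay flat in parental cells, H-2Db should stay flat in the fusion line, and the untagged antigen should change in neither abundance nor presentation. Rising totals in parental cells would send me looking for a broader drug effect. If both allotypes rose only in expressing cells, I would consider other peptides from the fusion or consequences of losing it.

The figure will have one panel for the corrected epitope signal, one for total H-2Kb as a result in its own right, and one for the controls. If the epitope rises and those controls hold, I will call the response specific, even with H-2Kb climbing alongside it.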